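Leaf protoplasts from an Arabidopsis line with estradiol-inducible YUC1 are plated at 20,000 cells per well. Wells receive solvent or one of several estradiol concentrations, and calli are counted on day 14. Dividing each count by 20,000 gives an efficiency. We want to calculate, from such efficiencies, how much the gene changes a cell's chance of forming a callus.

Let W(d,t) be wild-type efficiency at dose d applied at time t, and let G(d,t) be the transgene's fold effect. Transgenic efficiency is T = W × G.

If estradiol leaves wild type unaffected, T(d,t)/T(0,t) = G(d,t)/G(0,t). This recovers the gene's effect only when G(0,t) = 1. Beneficial leakage raises that denominator, hiding gains.

Therefore, culture wild type in parallel under identical treatments and calculate G(d,t) = T(d,t)/W(d,t) at every dose, including zero. Confirm with an independent line, since G also absorbs insertion effects. Evaluate induction both at plating and just before division, when G may be larger.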